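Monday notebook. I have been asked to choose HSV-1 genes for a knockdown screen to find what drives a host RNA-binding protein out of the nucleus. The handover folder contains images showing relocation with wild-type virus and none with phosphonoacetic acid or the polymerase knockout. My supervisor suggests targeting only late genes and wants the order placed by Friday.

I can't justify a late-only list yet. Both blocks also slash total viral RNA, which might alone prevent relocation. I'll first image cells infected with an ICP4 mutant, which transcribes abundantly without replicating. For every arm, I'll spike equal total RNA before ribosomal depletion and compare viral-to-spike-in read ratios. If the protein moves, fractionation agrees, and genome qPCR stays flat, my screen must reach beyond late genes. That wouldn't prove RNA amount is responsible. If nothing moves and viral RNA falls short of inducing levels, I still can't narrow the list.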